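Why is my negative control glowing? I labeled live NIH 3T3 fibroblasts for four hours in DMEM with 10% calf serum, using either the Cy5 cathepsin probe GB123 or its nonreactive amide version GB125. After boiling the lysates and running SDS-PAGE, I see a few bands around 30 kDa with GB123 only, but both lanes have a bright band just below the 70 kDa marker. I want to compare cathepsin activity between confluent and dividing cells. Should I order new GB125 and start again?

Calling that control contaminated would probably cost you a good reagent, and counting the upper band would inflate your activity estimate. The band is most likely serum albumin, near 66 kDa. Both non-quenched probes label it without needing the warhead, and the signal survives SDS-PAGE for reasons that remain unclear. Contamination with active probe should also light up the cathepsins, which your amide lane lacks.

Repeat both probes after one hour with 50 µM JPM-OEt or 0.1% DMSO, and include a sample without probe. The inhibitor should remove most of the signal at 24–35 kDa while the upper band persists. Quantify individually only the bands that are inhibitor-sensitive and absent with GB125, and normalize them to loading before comparing your cultures.

The quenched probe GB119 gives only weak albumin signal if you need a cleaner gel, although it may miss cathepsin B. The albumin assignment rests on limited, qualitative evidence, so consider running probe incubated in your complete medium without cells. A matching band would support a serum origin.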